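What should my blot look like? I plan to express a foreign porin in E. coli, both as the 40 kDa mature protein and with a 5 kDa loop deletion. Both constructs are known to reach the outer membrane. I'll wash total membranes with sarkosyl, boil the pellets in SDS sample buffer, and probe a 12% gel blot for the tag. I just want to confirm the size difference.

Your plan includes a selective wash ahead of solubilisation, and such washes can make a protein resist a mild detergent that would otherwise dissolve it. With sarkosyl and a recombinant porin, this can strand the target in the pellet and be mistaken for misfolding. Nobody knows why, and people who need folded protein should try extracting untreated membranes.

To mislead you, though, it needs a mild extraction followed by a spin that separates dissolved from undissolved protein. You are boiling the whole pellet in SDS, which unfolds and dissolves porins whether or not a gentler detergent could, and you're reading only band position.

Expect bands near 40 and 35 kDa. Wash, boil and load as planned, with the two samples side by side next to a ladder.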